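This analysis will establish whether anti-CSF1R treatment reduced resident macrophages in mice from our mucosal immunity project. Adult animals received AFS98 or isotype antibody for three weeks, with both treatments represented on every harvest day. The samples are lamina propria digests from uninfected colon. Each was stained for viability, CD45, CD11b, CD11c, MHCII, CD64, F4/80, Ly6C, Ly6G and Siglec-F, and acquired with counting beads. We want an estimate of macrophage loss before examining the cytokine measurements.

Macrophages will be identified with the conventional CD64-based gate. That choice would mislead in the acutely infected tongue, where Langerin⁺ dendritic cells are CD64-high and brief blockade removes them while largely sparing Langerin⁻ macrophage-like cells. These samples come from colonic lamina propria, where CD64 is well established for separating macrophages from dendritic cells and resident macrophages depend on CSF1R. The standard analysis therefore applies.

1. We will check each file for stable acquisition and gate single, live CD45⁺ cells. The analyst will be blind to treatment, and technical exclusions will be settled before the groups are revealed.
2. We will remove Ly6G⁺ neutrophils and Siglec-F⁺ eosinophils, then select CD11b⁺CD64⁺ cells. The Ly6C⁻MHCII⁺ fraction will be counted as mature macrophages, with F4/80 as a supporting marker.
3. Ly6C-high monocytes, Ly6C⁺MHCII⁺ intermediates and CD64⁻CD11c⁺MHCII⁺ dendritic cells will be reported separately as secondary outcomes.
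4. Cells per colon will be calculated as cell events multiplied by beads added, divided by bead events and by the fraction of the digest stained. Absolute counts will be the primary outcome, because percentages shift when other populations change.
5. With the mouse as the unit of analysis, we will fit log macrophage count against treatment and harvest day. Back-transforming the treatment coefficient gives the ratio of treated to control counts. Percentage depletion is 100 × (1 − ratio), and it will be reported with a 95% confidence interval and a plot showing every animal.

A substantial fall will be interpreted as macrophage depletion. If counts remain near control values, we will review the dosing records, antibody lot and cell recovery, since this population should respond. Once depletion is confirmed, the cytokine analysis will proceed as planned.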